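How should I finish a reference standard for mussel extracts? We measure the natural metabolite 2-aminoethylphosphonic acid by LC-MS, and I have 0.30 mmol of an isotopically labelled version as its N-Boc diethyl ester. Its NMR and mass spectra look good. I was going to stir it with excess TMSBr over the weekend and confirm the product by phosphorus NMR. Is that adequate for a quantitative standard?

Your amine will lose its Boc group in a flask that also accumulates two equivalents of ethyl bromide. It can be ethylated there at ambient temperature, even without base, and one phosphorus peak would not rule that out.

Add 3-mercaptopropyl silica along with triethylamine to intercept the bromide. Base by itself could make matters worse. Experience comes from piperidines, so rehearse on a little unlabelled material.

Per 0.10 mmol of substrate, take 0.35 mmol of triethylamine and enough dry silica for 0.35 mmol of thiol (divide 0.35 by the loading in mmol/g to get grams). Make a mobile slurry in dry acetonitrile under nitrogen and drip in 0.80 mmol of TMSBr at 0 °C. Warm to room temperature and stop when LC-MS shows complete deprotection. Filter, concentrate and give the residue an hour in aqueous methanol, also washing the silica with that solvent.

Remove triethylammonium by ion exchange before taking the proton spectrum. If you see an extra 28 mass units, distinguish N-ethyl methylenes near 3.2 ppm from O-ethyl near 3.9 ppm, using COSY if your backbone overlaps.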